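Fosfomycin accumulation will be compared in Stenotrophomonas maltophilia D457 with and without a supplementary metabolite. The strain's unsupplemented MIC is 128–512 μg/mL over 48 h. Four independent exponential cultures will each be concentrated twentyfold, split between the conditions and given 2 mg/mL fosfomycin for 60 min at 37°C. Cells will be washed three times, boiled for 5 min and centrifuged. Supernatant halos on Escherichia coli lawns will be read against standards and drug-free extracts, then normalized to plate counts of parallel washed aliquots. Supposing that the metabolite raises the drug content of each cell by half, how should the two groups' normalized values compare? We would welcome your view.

Fosfomycin is a small, polar drug that blocks MurA, the first committed step of peptidoglycan synthesis. It kills mainly when growing cells run short of wall precursors. Washing removes external drug, brief boiling releases the internal pool with little loss of activity, and the standards convert halo diameter into an amount. Dividing by the plate count then gives drug per viable cell.

The loading dose is about 4 to 16 times the MIC, so could killing distort the result? Lysis would lose drug, while intact but nonviable cells would contribute drug without forming colonies. To change the comparison, these losses would have to be substantial and unequal between the halves of each culture. That is unlikely here. The MIC describes a dilute inoculum growing for two days, whereas these cells are exposed for one hour, roughly a generation at best under good conditions. Concentrating them twentyfold will sharply restrict the growth that killing requires. Both halves also receive the same dose and handling, and counts are taken after washing, so shared cell losses largely cancel.

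The supplemented group should therefore give normalized values about 1.5 times those of the unsupplemented group. The halos themselves will be only modestly wider, because diameter rises roughly with the logarithm of drug amount. Calculate the ratio within each of the four split cultures, expecting some scatter from halo reading and plating. The design is suitable for this comparison.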